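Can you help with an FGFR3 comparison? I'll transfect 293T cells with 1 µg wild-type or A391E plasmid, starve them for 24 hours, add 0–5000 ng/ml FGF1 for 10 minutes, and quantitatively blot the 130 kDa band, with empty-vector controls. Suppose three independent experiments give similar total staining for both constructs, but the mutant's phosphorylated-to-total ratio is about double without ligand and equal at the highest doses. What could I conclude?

Newly made FGFR3 passes through an immature form of about 120 kDa before becoming the fully glycosylated 130 kDa receptor that reaches the surface. A mutation could strand more protein inside the cell, out of FGF1's reach. However, taking both signals from the 130 kDa band leaves that immature pool out, and similar total staining argues against crowding as the source of extra basal activity.

Activated receptor can then be internalised, degraded or dephosphorylated. Internalised receptor remains in a whole-cell lysate, ten minutes allows little degradation, and phosphate loss after lysis should affect both constructs alike. None of these is likely to create a reproducible twofold difference only at low stimulation.

At detection, signal saturation could make the high-dose ratios converge, but quantitative blotting within the linear range addresses this, while empty-vector lanes account for endogenous background.

The supported conclusion is that A391E roughly doubles ligand-independent phosphorylation of mature FGFR3 without detectably changing the level reached at high FGF1. If the top doses form a plateau, the mutant sits about twice as far towards the same maximum without ligand. This fits enhanced basal dimerisation, although the blot alone cannot distinguish more dimers from more active unliganded dimers.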